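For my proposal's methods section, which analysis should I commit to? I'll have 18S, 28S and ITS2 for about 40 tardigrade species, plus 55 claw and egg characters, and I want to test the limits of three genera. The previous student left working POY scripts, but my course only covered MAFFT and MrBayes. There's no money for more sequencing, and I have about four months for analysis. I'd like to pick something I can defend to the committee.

Commit to MAFFT and a partitioned MrBayes analysis, with maximum likelihood in IQ-TREE as a check. This is standard in tardigrade systematics, you can explain it, and it fits comfortably into four months.

- Align each marker separately, using Q-INS-i or L-INS-i. ITS2 may be unalignable between genera, so compare results with and without it, and use it within genera if necessary.
- Partition by marker and choose models with ModelFinder. For morphology, use Mk with gamma rate variation and coding set to variable.
- Start with two runs of four chains for 10 million generations, sampling every 1,000 and discarding 25 percent. Require an average standard deviation of split frequencies below 0.01 and effective sample sizes above 200.
- Analyse each marker, all DNA, morphology and the combined matrix, because claws and eggs can be convergent.
- Define support beforehand as a posterior of at least 0.95 and ultrafast bootstrap of at least 95. Where a genus isn't monophyletic, compare constrained and unconstrained DNA trees with an AU test.

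POY is the better choice if sensitivity to alignment and indel costs is itself your question. Otherwise, make it an optional comparison capped at two weeks. If you run it with morphology, fix the rRNA positions that secondary structure establishes and optimize only the ambiguous regions, since the alignment can otherwise shift to suit the claw and egg groupings you want to test.

Check now that you have each genus's type species, since those determine where the names go. GenBank may fill gaps and supply outgroups for free.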